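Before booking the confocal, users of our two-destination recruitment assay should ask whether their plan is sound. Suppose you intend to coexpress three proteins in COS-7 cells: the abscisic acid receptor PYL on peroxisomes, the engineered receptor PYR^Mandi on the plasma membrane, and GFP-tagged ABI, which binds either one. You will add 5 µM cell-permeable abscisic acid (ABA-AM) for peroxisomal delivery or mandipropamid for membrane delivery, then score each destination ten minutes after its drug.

The usual approach is to confirm that each drug fills its own destination, which overlooks ABI arriving at the other one. At 5 µM, ABA-AM weakly recruits ABI to PYR^Mandi in these cells, so revise the plan.

1. Begin at 200 nM ABA-AM. This recruits ABI to PYL within ten minutes and holds off-target binding below a tenth of complete binding, although its cost in intended binding is uncertain.
2. Express each anchored receptor separately with GFP-ABI, so that any recruitment has one possible source.
3. Compare vehicle, ABA-AM and mandipropamid on each at your working doses and time. Mandipropamid does not detectably activate PYL, but selectivity can vary between assays.
4. If the mismatched drugs resemble vehicle, score both destinations with both receptors present, because those are the cells you will use.
5. If a mismatched drug recruits ABI, first try less of it and recheck intended delivery, which may also fall.
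6. Proceed if delivery is sufficient and the leak tolerable. Otherwise, replace the abscisic acid arm with the gibberellin system and its separate partner, which show no detectable cross-talk with the mandipropamid system.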